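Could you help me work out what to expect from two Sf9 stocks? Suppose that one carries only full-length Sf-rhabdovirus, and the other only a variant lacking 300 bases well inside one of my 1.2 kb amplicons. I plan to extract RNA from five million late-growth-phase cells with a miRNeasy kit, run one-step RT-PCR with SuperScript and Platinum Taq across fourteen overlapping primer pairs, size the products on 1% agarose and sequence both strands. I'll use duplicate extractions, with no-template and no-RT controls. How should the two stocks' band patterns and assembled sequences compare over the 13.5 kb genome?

The deletion is being read through a cDNA copy, and reverse transcriptase can occasionally jump across a folded stretch of RNA, especially between short repeats, making a shortened product from an intact template. To confuse your comparison, that would have to happen in this particular amplicon, remove about 300 bases, and be efficient enough to displace the correct product. Such skipping usually gives at most a minor band beside the full-length one. Your stocks also go through the same chemistry, so the full-length stock shows directly how the intact RNA behaves, while the variant has no template from which to make a 1.2 kb band. Skipping should not obscure that difference.

Expect thirteen of the fourteen primer pairs to give matching bands in the two stocks. The remaining pair should give about 1.2 kb from the full-length stock and about 0.9 kb from the variant, which separate easily on 1% agarose. Because the deletion lies well inside that amplicon, its primer sites are retained and the neighbouring products should be unaffected. Duplicate extractions should agree, and the no-template and no-RT lanes should be blank.

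The assemblies should align throughout apart from one 300-base gap, with the same clean junction read on both strands of the variant product. They will correspond to genomes of about 13.5 and 13.2 kb, less the extreme ends covered by or lying beyond your outermost primers.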